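A phase-locking score is meant to tell how faithfully a neuron follows an oscillating current. I've been reading that it fails for cells firing on both the crest and the trough of the wave. The two clusters of spikes subtract from each other, so a tightly driven cell scores almost nothing.

I also read about an illusion in which people feel that they own both a real and a rubber hand. A wrong-sided rubber hand reduces ownership but scarcely affects the doubled sense of touch, so a questionnaire average understates the change. Both summaries lose an effect by merging unlike components.

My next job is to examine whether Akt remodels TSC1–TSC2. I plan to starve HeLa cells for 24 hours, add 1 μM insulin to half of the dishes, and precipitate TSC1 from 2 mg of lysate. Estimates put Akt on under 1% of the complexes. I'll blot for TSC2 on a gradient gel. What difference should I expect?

My beads would also merge two components. Akt-bound complexes can respond, like ownership, while the free ones sit unchanged, like touch. Nothing need oppose the response as it does in the neuron, since numbers alone will bury it. The bulk loss is roughly the fraction bound times the proportion disrupted, so 1% times a half gives 0.5%. I should expect matching bands, and they couldn't show that Akt leaves the complex alone.

To see remodeling I need to precipitate Akt and compare the subunits that arrive with it. I'll use a pan-Akt antibody, lyse in 1% Triton X-100 and 1% deoxycholate with phosphatase inhibitors, and harvest 15 minutes after insulin. I'll blot all three proteins beside an IgG control. There I expect TSC1 to drop by roughly half, though the evidence for that size is thin. The result I'm looking for is lower TSC1/TSC2 at constant TSC2/Akt, since a parallel loss of both would only mean less binding.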